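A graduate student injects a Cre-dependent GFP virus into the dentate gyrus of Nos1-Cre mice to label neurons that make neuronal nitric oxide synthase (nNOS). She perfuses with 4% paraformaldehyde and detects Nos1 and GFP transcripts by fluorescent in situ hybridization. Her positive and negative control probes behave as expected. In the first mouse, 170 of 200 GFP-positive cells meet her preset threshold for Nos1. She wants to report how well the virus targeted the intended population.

Counts of nNOS-positive hippocampal neurons can run low when they depend on an antibody recognizing the protein after strong fixation.

**Question 1. When would that fact justify changing the preparation?**

It would matter if she were immunostaining for nNOS. Routine 4% paraformaldehyde probably masks the protein's epitopes, so correctly targeted neurons can appear negative. She would then fix briefly in 1%, avoiding 4% throughout, and compare the two conditions before calling the virus leaky.

**Question 2. Does her experiment need that change?**

It does not, because her probes pair with RNA and require no access to an nNOS protein epitope. Fixation in 4% paraformaldehyde is standard for in situ hybridization, and her controls indicate that RNA is detectable with acceptable background. She should keep her protocol and score the sections normally.

**Question 3. What should she report?**

She should calculate 100 × double-positive cells / all GFP-positive cells, giving 100 × 170 / 200 = 85% for this mouse. She should then summarize across animals, state her threshold and describe the result as the percentage of labeled cells with detectable Nos1 mRNA.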